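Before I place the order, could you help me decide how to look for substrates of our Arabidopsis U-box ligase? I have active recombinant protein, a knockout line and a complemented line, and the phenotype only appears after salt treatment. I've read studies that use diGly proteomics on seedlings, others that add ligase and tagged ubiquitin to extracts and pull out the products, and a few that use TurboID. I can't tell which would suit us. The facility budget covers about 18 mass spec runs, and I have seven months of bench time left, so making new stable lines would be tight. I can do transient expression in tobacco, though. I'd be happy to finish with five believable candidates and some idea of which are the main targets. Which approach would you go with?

I'd use diGly proteomics on your knockout and complemented seedlings. It needs no new lines and captures the salt response, which may be necessary to activate the ligase or make its substrates available.

I'd divide the runs this way:

- Use 12 for diGly samples, covering both lines with and without salt in three biological replicates.
- Use six for total proteomes from the same salt-treated digests, to separate changes in ubiquitylation from changes in abundance.

Spend the first month on a pilot. Use the salt concentration that gives your phenotype, sample over 0.5 to 6 hours, and choose an early point when stress markers respond but the lines still look alike. Aim for 5 to 10 mg protein per sample, extracted under denaturing conditions with chloroacetamide. Ask for data-independent acquisition to reduce missing values, and freeze spare tissue. I'd omit MG132 here because it masks abundance differences, although you may miss some rapidly degraded targets.

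By month three, shortlist about ten proteins whose diGly signal rises with salt only when the ligase is present. Favour those that also accumulate in the knockout without a transcript increase by qPCR, but keep strong hits with unchanged abundance, since ubiquitylation need not cause degradation.

Use the remaining months for in vitro ubiquitylation and tobacco co-expression, with an inactive U-box mutant as the control. Clone that mutant now, as it often holds substrates better for co-immunoprecipitation too. Order untagged ubiquitin for the in vitro assays and blot for each candidate, since a His6 tag on ubiquitin may make some good substrates look poor. Five believable candidates is realistic. Proving which are the main targets needs genetic suppression of the phenotype, so expect a ranking based on effect size, validation and known salt biology.

The other methods are useful fallbacks:

- The extract assay is better if diGly coverage is poor. Use salt-treated knockout extract, and expect false positives from mixing compartments.
- TurboID in tobacco suits a membrane-associated ligase with poorly soluble partners, but it identifies neighbours in another species, leaving more to validate.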